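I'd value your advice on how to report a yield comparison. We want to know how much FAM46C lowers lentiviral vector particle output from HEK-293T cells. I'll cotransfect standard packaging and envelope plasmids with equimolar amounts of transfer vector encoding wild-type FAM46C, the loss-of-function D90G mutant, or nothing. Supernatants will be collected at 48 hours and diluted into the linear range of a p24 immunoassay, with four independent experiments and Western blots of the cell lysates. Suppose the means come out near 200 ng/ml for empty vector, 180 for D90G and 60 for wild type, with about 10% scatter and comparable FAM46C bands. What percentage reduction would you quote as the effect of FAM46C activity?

The choice of denominator matters in principle, because the empty vector lacks both the protein and its coding sequence. An insert could lower output by lengthening the vector RNA, impairing packaging or adding expression burden. D90G carries essentially the same sequence and is expressed comparably, however, so it shares those costs. It sits only 10% below empty vector, about the size of your scatter, whereas wild type sits 70% below. A construct artefact would require one codon change to alter output threefold through the nucleic acid alone, which is implausible. Gag also forms particles without packaged vector RNA, so p24 is fairly insensitive to packaging defects.

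Any residual activity in D90G would make you underestimate the effect, but its closeness to empty vector leaves little room for that.

I would quote about 67%, calculated as 1 − 60/180: "Wild-type FAM46C reduced p24 output by about two thirds relative to the D90G mutant." Give the 70% reduction against empty vector as a secondary comparison. Your scatter suggests a rough 95% interval of 60 to 73%, but calculate the actual one from the within-experiment log ratios, and describe the result as p24 yield, since infectious titre was not measured.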